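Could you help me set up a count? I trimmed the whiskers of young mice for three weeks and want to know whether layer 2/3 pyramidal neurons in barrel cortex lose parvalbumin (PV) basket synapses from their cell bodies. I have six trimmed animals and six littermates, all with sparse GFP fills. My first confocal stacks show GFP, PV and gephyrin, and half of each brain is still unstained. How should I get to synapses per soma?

The usual approach counts PV boutons facing gephyrin, but roughly a fifth to a third of real somatic inhibitory synapses have no detectable gephyrin. Those are generally smaller, and if trimming reduces gephyrin, you could see a loss with every synapse still present.

Stain your remaining tissue for GFP, PV, VGAT and the GABA-A receptor α1 subunit, with gephyrin as a fifth channel. Hide gephyrin and mark every PV-positive, VGAT-positive bouton touching the reconstructed soma, trying several size cutoffs. Some will belong to neighbouring cells, so accept only those with α1 between the bouton and your soma. This confocal rule needs validation, so set its distance limit against a shifted α1 channel.

Then inspect every plane of each contact and score gephyrin. Report appositions, receptor-confirmed synapses and the gephyrin-positive fraction per cell and mouse. Your answer comes from the receptor-confirmed count.

Evidence is limited and laboratories disagree, so check some gephyrin-negative contacts by array tomography or serial electron microscopy before calling your counts absolute.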